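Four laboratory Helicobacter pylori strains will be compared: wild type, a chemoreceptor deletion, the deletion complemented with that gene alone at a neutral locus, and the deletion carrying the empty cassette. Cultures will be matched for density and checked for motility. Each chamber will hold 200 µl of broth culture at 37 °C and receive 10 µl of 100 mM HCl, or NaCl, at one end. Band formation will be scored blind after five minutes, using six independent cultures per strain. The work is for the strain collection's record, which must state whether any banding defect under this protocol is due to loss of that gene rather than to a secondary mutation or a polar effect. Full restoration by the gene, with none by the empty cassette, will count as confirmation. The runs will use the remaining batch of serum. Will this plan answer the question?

Both rival explanations make a clear prediction for the complemented strain. A secondary mutation elsewhere would still be there after the receptor gene was put back, and so would a polar effect on its neighbours. Because the gene is supplied alone at a separate locus, it repairs neither. Full restoration would therefore point to the missing gene, and the empty cassette tests whether the insertion or its marker could have done the job instead.

Motility can switch off spontaneously in H. pylori, and a culture that cannot swim would fail to band whatever receptors it had. The motility check covers that, density matching makes the bands comparable, and six independent cultures scored blind protect against one odd flask or a hopeful eye.

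The acid amounts to about 5 mM if fully mixed, and it will be much stronger where it enters. Some cells there may stop swimming, while broth buffering and urease activity will reshape the gradient. However, all four strains meet the same conditions, and NaCl controls for the disturbance of adding liquid. Acid injury would not explain away a defect that disappears specifically when the gene returns.

A band at five minutes shows only the cells that have gathered by then. The deletion might band later, or respond through another receptor at a different dose, so I could not claim that it is unable to sense acid. The record asks only about a defect under this protocol, however, and a delay rescued by the gene would still qualify. A time course would spend serum on a different question. Using one serum batch also keeps the medium consistent across the comparison.

Expression from the new locus might give only partial rescue, which would leave some ambiguity, but my criterion already prevents me from calling that confirmation. I see no reason to redesign against it in advance. I am confident that the comparison is sound and that full, gene-specific restoration would support the entry, so I will run it as planned.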